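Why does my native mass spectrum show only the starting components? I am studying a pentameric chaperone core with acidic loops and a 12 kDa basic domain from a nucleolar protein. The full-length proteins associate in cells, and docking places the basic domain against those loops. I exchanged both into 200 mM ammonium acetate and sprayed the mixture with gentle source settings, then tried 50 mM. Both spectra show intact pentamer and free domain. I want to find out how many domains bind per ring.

Try about 5 mM ammonium acetate. Although it is volatile, it screens charges in solution like other salts, so your partners may be apart before they leave the needle. Dropping to 50 mM feels substantial but can leave you tenfold too high, and even 20 mM may preserve little complex. Association in cells does not guarantee that an isolated contact tolerates salt.

1. Exchange each protein thoroughly into 5 mM ammonium acetate near pH 7. Watch for carryover, since a 200 mM stock making up 2.5% of the sample roughly doubles its salt.

2. Add the domain at about twofold molar excess over potential sites, leave it for five minutes on ice, and check for precipitation. If either protein aggregates without salt, this route is unsuitable.

3. Spray the mixture and each component alone with the same gentle settings.

4. Calculate occupancy as (complex mass − pentamer mass) / domain mass. Five subunits need not mean five bound domains, and several occupancies may coexist.

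5. Repeat at 10, 20, 50 and 150 mM. The suggested starting point comes from just one protein pair, so you need to find your own limit.

6. Check for artifacts, since low salt and electrospray can both produce nonspecific association. Use microscale thermophoresis in 20 mM HEPES, 5 mM NaCl, pH 7.2, with 0.05% Tween 20, and test whether neutralizing the proposed interface charges weakens binding.

If you also want gel filtration evidence, use that HEPES buffer without the detergent, as even 10 mM NaCl may largely separate such a complex. Free basic domain may stay on the resin, which is tolerable, so judge by co-elution on gels against separate runs.

Report the occupancy together with the buffer concentration. Whether avidity or other partners stabilize this contact in the nucleolus remains to be tested.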